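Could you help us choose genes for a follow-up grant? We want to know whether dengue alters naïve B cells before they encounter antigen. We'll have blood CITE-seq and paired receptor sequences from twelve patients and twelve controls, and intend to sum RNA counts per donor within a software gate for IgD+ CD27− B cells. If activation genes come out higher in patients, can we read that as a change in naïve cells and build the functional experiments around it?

You would first need to know which cells supplied that RNA. In human blood CITE-seq, around 30% of that gate can be classified as memory, and the proportion can depend on disease. Summed counts could then rise without any naïve cell changing. Results differ from lab to lab, and fluorescence-sorted cells look much cleaner on limited evidence, for unknown reasons. Here is how to check yours.

1. Draw your intended gate and confirm that CD27 separates an IgD+ CD27+ population. For any follow-up fluorescence sort, use a fluorescence-minus-one control. This checks staining, but these markers cannot confirm their own assignments.

2. Align heavy chains to germline genes, starting with a few donors per group. Record isotype and V-region mutations for each sequence, using the same donors' memory cells as positive controls. Unswitched memory escapes an isotype check, and light mutation alone doesn't demonstrate contamination.

3. If both groups are unswitched and nearly unmutated, retain your gate and analyse as planned.

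4. If memory-like sequences are common, revisit the staining, then try non-linear gates keeping CD20-low/mid, CD24-low/mid, CD21-mid events. Measure purity and yield again. These gates can remove roughly a third of contaminants while leaving the association with disease, and may discard activated cells you care about.

5. If contamination differs between groups, this step matters most for your grant. Classify every cell using RNA, protein and receptor evidence. For each donor, divide the number of memory-classified cells in the gate by the total in the gate. Repeat the expression analysis with that fraction as a covariate, and again with counts summed only from cells classified as naïve. Favour the second analysis if the fraction tracks disease closely, since adjustment then struggles to separate them.

Treat a difference that vanishes after reclassification as a likely effect of cell mixture. Build the grant around genes that stay elevated in the confirmed naïve cells.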